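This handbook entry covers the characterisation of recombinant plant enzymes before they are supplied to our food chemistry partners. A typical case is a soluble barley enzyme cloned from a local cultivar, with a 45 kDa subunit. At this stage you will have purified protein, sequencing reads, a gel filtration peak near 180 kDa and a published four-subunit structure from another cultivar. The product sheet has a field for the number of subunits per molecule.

Do not fill in the field from 180 divided by 45. Gel filtration responds to shape, dilutes the sample and merges rapidly exchanging species. Even a hexamer can elute like the published tetramer. Steps 1 to 4 matter most.

1. Translate your reads and align them with the structure's sequence, marking cysteines. One substitution can change the assembly. This may be uncommon, so test it instead of assuming it.

2. Run SDS-PAGE with and without reductant, because disulfide-linked dimers can build larger complexes. If they appear, compare native masses with and without DTT, or test a variant lacking the cysteine.

3. Measure mass independently of shape, preferably in two ways. Native mass spectrometry covers roughly 0.2–40 µM, but needs volatile buffer and gives only relative abundances. Mass photometry accepts most buffers near 100 nM, but misses species below 30–40 kDa. Multi-angle light scattering also works, although it averages unresolved species. Divide each species' mass by the subunit mass.

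4. Repeat at several concentrations and times after dilution, since our partners may use the enzyme far below stock strength. Shifting proportions indicate equilibrium. For dimerisation, fit Kd = [monomer]²/[dimer]. Constant proportions of coexisting species suggest covalent or kinetic trapping.

5. If you collect small-angle X-ray scattering, fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average mass and carries any concentration error with it.

6. Treat AlphaFold Multimer models as candidates. Try several copy numbers and inspect those with ipTM above 0.85 for clashes or incomplete symmetry. Predictions can miss hexamers and disulfide effects.

7. Confirm that the methods agree at comparable concentrations. List each species with concentration, buffer, redox state and cultivar sequence, because the answer depends on them. If only gel filtration is available, enter an apparent mass and mark the count provisional.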